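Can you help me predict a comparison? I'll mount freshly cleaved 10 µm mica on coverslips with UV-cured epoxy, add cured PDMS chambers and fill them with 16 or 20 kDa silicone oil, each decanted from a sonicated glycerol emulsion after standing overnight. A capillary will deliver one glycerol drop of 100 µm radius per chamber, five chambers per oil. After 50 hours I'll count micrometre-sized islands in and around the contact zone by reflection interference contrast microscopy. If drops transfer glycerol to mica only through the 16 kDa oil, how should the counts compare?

Sonication disperses glycerol into micrometre and smaller droplets, which settle very slowly in these oils. Taking a viscosity of roughly 0.5 Pa·s and a density difference of 300 kg/m³, a droplet of 1 µm radius sinks about 5 µm an hour. Standing overnight therefore clears only around 0.1 mm, and both decanted oils will still carry droplets.

Over 50 hours, those within roughly 0.2 mm of the mica can land and look just like transferred islands. You should therefore expect islands with both oils, especially around the contact zone, where the drop offers less shelter. Real transfer could add a local excess with 16 kDa oil, but differences in droplet loading and viscosity could mimic or mask it, so raw counts won't give a clean comparison.

Instead, saturate each oil over an undisturbed glycerol layer, check that it is free of droplets, and include drop-free chambers. Image from the start and subtract the blank counts. You should then see an excess near the drop only with 16 kDa oil.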